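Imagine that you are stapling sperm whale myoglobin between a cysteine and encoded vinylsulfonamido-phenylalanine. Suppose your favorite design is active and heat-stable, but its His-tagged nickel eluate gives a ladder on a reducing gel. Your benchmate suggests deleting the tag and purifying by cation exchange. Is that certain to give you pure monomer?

Notice that this design has only ever been judged after nickel purification. That route can leave stapled myoglobin oligomerized, for unknown reasons, so stopping there could cost you a good site. But no, pure monomer is not certain. On the limited evidence available, the untagged route gives mostly monomer, yet some constructs retain roughly a quarter dimer. It is still worth doing, because myoglobin purifies easily that way. Make the switch, check by gel and mass spectrometry, and remove any remaining oligomers by gel filtration.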